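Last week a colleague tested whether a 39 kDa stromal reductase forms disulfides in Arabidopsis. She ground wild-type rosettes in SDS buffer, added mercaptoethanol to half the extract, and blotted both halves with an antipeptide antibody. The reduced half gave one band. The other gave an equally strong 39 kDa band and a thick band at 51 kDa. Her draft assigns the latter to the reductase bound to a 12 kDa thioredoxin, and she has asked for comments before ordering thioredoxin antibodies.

The order should wait, because the likeliest source of that band is the large subunit of Rubisco (RbcL). It dominates rosette extracts at 50–55 kDa, and its nonspecific signal can rise when reductant is left out. Her reduced lane therefore cannot vouch for the antibody in the other lane. The arithmetic adds little, as any 35–45 kDa protein plus a thioredoxin ends up in that neighborhood.

The quickest check uses the membrane she already has. She should stain it for total protein and superimpose the antibody image. A band sharing the location and contour of RbcL counts as background for now. Her undiminished monomer points the same way, because a large pool of complex should drain it, though unequal transfer or detection could mask the loss.

The most informative experiment is to run a reductase knockout beside wild type, both unreduced. If the band persists in the knockout, it is off-target. Failing a knockout, she can deplete Rubisco or probe replicate strips with preimmune serum, an unrelated antibody and secondary alone. These controls matter because the effect rests on limited observations, its mechanism is unknown, and a true complex could comigrate.

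To say anything about living leaves, she should extract in acid and alkylate thiols before dividing the sample. Survival through that treatment still would not identify the band.

Her original question remains open. An internal disulfide usually gives a slightly faster monomer, making a doublet that merges on reduction. She can test whether darkness or infiltrated peroxide (about 50 mM, one hour) favors the faster form and 5–10 mM DTT the slower. A variant without the cysteines should not shift. She should also search an uncropped, sensitive exposure for linked species elsewhere.

Meanwhile, the draft should read: "A 51 kDa signal in unreduced samples may be nonspecific RbcL staining and was not assigned to the reductase."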